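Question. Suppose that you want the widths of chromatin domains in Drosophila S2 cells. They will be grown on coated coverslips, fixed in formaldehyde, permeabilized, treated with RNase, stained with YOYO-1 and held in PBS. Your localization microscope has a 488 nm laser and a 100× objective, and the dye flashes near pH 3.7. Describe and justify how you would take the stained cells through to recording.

Model answer. Dimensions are to be measured in a medium very unlike the one holding the specimen. Fixation does not guarantee that size survives such a move, and the speed of the move can affect the outcome.

Here the move is from neutral to acid. Formaldehyde-fixed human nuclei placed directly at pH 3.6 lose roughly 40% of their volume within ten minutes, even in nearly salt-free water, where swelling would be expected. The mechanism is unknown and the evidence limited, so in fly cells this is a suspicion: domains could appear too narrow.

I would therefore acidify over hours, which in human nuclei greatly reduces distortion and improves localization data. I would seal the cells in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, then follow pH in a parallel preparation for three to five hours. Recording would begin near pH 3.7, with fluorescence at about 20% of its starting level. Confocal stacks of the same nuclei before and after should show little volume change if preservation is good.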